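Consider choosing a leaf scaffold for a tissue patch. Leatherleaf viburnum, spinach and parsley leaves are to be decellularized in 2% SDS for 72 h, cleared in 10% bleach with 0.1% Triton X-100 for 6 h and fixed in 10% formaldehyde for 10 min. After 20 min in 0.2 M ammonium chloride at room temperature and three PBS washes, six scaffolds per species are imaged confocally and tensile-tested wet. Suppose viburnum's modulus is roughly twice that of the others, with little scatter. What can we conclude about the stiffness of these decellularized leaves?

We can start with what the tensile tester senses, which is the force needed to stretch a wet network of cell walls and veins. Turgor is gone, so cellulose, its surrounding matrix and any remaining lignin carry the load. Fluorescence matters for our confocal images but contributes nothing to that force.

Could the ammonium chloride have created the difference? If the three scaffolds were really equally stiff, it would have to double viburnum's modulus or halve both of the others in 20 minutes. At 0.2 M it is a mild salt solution, at roughly pH 5, used to mop up residual aldehyde. It won't appreciably hydrolyse cellulose at room temperature, and a monovalent ion cannot bridge pectin chains. It might displace a little pectin-bound calcium, but so can the sodium in three days of SDS and in the PBS washes. With no underlying difference, we would expect overlapping moduli after this step. SDS and bleach are much harsher and may affect the species unequally, but they are part of making the scaffolds we want to compare.

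Could geometry give us the same signal? A thicker leaf takes more force to stretch, but modulus divides out the cross-section. We would need a consistent twofold error in wet thickness, or a systematic difference such as midribs in only one species' strips. With measured dimensions and comparable cuts, neither is likely.

So we can conclude that viburnum scaffolds prepared this way are about twice as stiff in wet tension as spinach or parsley scaffolds, and the quench gives us no good reason to doubt it. Viburnum is the leading choice if our patch needs the higher modulus. Whether it does depends on the target tissue, and strength and suture retention remain separate properties.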